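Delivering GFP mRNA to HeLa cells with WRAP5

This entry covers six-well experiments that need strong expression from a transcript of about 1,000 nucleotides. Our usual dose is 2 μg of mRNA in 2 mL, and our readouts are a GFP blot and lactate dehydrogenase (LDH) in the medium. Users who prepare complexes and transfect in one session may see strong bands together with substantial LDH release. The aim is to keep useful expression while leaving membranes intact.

Plan the mixing date as carefully as the dose. Same-day preparation seems safest, but the same mixture can become far less damaging during refrigeration.

1. Try 1 μg per well first, because that dose is generally tolerated even when fresh. Continue if you need more expression.
2. Calculate peptide in nanomoles as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. WRAP5 has five charges, so 20 μg at ratio 5 takes 60 nmol.
3. Dilute each component to the same volume in 5% glucose. Add the mRNA to the peptide, allow 30 minutes for assembly and sonicate for five minutes.
4. Date the tube and hold it at 4 °C for 30–90 days. This is the decisive step, and the components must already be mixed. Excess free peptide probably causes the injury, and it may slowly join particles or adhere to the tube. These explanations are untested, and the shortest useful wait is unknown.
5. Set aside unmixed peptide and frozen mRNA so that you can make a matching fresh control.
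6. Check particle quality by dynamic light scattering before use. Look for diameters of 50–90 nm and polydispersity around 0.4 or less. Five minutes of sonication can restore an uneven preparation.
7. Apply aged and fresh particles to one plate, including wells for untreated and fully lysed controls. Omit serum for four hours, since it nearly abolishes expression if present during uptake. Then add it to 10%.
8. At 24 hours, calculate percent toxicity from LDH as 100 × (treated − untreated) ÷ (fully lysed − untreated). Put all lysates on one blot, because separately normalized blots cannot establish equal potency.
9. Adopt the aged batch if it expresses adequately with lower toxicity, ideally well under 20%. A collapse in both readings suggests that material was lost.

The evidence is narrow and the size of the benefit uncertain. Repeat this check for other cells, peptides or longer transcripts, and do not apply the procedure to lipid particles.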